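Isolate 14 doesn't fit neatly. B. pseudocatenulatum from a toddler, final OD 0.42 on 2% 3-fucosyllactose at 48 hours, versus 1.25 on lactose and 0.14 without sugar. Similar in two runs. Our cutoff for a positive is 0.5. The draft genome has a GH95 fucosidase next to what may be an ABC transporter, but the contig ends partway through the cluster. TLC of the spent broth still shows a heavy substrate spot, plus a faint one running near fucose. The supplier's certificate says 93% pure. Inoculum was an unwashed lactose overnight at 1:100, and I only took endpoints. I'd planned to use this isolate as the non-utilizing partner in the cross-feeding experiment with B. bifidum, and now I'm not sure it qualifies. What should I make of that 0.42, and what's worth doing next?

That 0.42 most likely reflects growth on impurities, but I wouldn't call isolate 14 a non-utilizer yet. At 93% purity, your medium could contain up to 1.4 g/L of other sugars, including lactose, enough to explain a gain of 0.28. The heavy substrate spot fits, although TLC would miss modest consumption. Lactose carryover should already be covered by your no-sugar control.

Slow, real utilization is the other possibility, given the GH95. However, that family generally favours 2′FL, and the faint spot could be fucose already in the powder. The quickest check is to run uninoculated medium beside spent broth on TLC, with lactose, fucose and 3-FL standards.

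Next, follow washed cells for 72 to 96 hours on 3-FL, no sugar and lactose matched to the impurity level, with a known utilizer as a control. An early plateau resembling the lactose control points to impurities, while a continued climb suggests utilization. Include 0.5 and 1% 3-FL alongside 2%, since excess substrate can lower yield. That can happen with B. infantis on 2′FL, though it may not apply here. Growth on impurities should shrink with the dose, so an equal or higher OD on less 3-FL suggests real use. Confirm by measuring 3-FL loss with HPLC or HPAEC, ideally starting at 2 to 5 g/L so that small losses show. Closing the contig can wait.

If 3-FL is untouched, use the isolate, with a monoculture baseline and strain-specific counts or qPCR. If it is consumed, choose a partner lacking fucosidases. Either way, test the partner on fucose, since B. bifidum releases it along with lactose.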